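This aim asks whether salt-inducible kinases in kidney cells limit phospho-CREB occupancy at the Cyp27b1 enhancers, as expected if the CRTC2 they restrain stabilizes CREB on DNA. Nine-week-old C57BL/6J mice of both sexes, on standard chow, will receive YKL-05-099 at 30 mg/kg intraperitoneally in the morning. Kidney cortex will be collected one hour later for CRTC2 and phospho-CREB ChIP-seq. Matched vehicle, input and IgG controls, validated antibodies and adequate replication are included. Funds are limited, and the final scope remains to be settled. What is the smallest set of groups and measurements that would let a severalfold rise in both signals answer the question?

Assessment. Vehicle against inhibitor is the natural minimum, and its adequacy depends on what else could raise both signals within an hour. The proposed mechanism has released CRTC2 holding already phosphorylated CREB on DNA. This requires some basal phospho-CREB, which normal parathyroid hormone tone on standard chow should supply, so no stimulated group is needed. Feedback through newly made calcitriol and FGF23 should be too slow to justify a time course.

A harder problem is that phospho-CREB ChIP reports both binding and phosphorylation. If CREB already sitting on the enhancers became more phosphorylated, the signal would rise without any stabilization. A systemic drug offers a concrete route to this outcome. Any dip in ionized calcium, or a direct action on the parathyroids, could release PTH within minutes. Renal PKA would then phosphorylate CREB and inhibit the salt-inducible kinases, raising both signals even if the drug did nothing in the kidney. Such a surge is only a possibility, but these mice have intact parathyroids, and vehicle, input and IgG controls cannot exclude it.

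YKL-05-099 also inhibits other kinases. A second compound or a renal knockout would strengthen attribution, but at considerable cost. CRTC2 recruitment already provides evidence of the expected activity, and the off-target effect most damaging to the interpretation, increased CREB phosphorylation, can be measured in spare tissue. Separate experiments for each sex are likewise unnecessary for a severalfold effect when the groups are balanced.

The scope will therefore be two groups, vehicle and inhibitor, with the two planned ChIP-seq targets and two inexpensive measurements from the same animals: plasma PTH at collection and a cortical immunoblot of phospho-CREB relative to total CREB. If neither increases, a severalfold gain at the enhancers supports, with reasonable confidence, a renal kinase restraint on occupancy, consistent with stabilization by CRTC2. If either increases, the gain cannot be assigned to that mechanism and will be reported as a response to the drug.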